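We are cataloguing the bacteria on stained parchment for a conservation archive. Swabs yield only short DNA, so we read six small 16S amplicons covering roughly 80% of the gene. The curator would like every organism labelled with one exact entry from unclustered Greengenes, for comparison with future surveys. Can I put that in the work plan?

Promise groups of matching entries instead. Even flawless reads from such a panel distinguish only around 40% of that database's sequences, versus a fifth for V4, because close relatives often differ only in unread positions. Extra regions shrink the groups but leave most entries non-unique.

That estimate rests on one panel, and your parchment organisms may differ. Run your primers against the whole database in silico, group entries with identical read sequences and amplification failures across all regions, and count the amplified entries left alone. Quote that fraction in your plan.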